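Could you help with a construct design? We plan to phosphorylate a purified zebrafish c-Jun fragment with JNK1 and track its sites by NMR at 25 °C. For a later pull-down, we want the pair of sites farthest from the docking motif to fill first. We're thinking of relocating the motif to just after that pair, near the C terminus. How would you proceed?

That relocation leaves your sites upstream of the motif, where phosphorylation of human c-JUN is strongly suppressed. Keep them downstream. There, in the purified human protein, local sequence matters more than proximity. That may not carry over to zebrafish, and labs report conflicting results, so compare time courses of your original fragment and one with the two site-bearing segments switched, including their flanks. If speed accompanies the segment, put the fast segment in the far position. If speed belongs to the position, adjust spacing. If both contribute, change both.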